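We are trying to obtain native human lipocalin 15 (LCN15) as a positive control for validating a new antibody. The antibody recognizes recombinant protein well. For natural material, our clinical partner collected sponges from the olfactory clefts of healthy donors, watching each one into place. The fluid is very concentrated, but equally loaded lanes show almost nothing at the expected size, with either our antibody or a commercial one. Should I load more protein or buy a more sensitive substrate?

Change the collection first. LCN15 comes from Bowman's glands, in islands of mucosa far up the cleft. Despite careful placement, your sponges probably hold mainly respiratory proteins, and heavier loading adds more of those too. A small head-down wash is much more dilute, but LCN15 should make up roughly a tenfold larger share of its protein.

With the donor kneeling and their forehead against the floor, run 1 mL of saline at 37°C into a nostril. Allow one minute, then collect what drips out on standing. Freeze it promptly in liquid nitrogen for storage at −80°C. Keep both the posture and the small volume, since the aim is to pool saline in the cleft.

Blot a dilution series around 2 µg of protein per lane. Alongside it, run respiratory mucus from a nostril sponge left in for ten minutes.

The method has had little testing, so confirm your material with an established ELISA. Its LCN15-to-protein ratio should be dozens of times that of the respiratory sample. If it is not, revisit the donor's position before judging your antibody.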